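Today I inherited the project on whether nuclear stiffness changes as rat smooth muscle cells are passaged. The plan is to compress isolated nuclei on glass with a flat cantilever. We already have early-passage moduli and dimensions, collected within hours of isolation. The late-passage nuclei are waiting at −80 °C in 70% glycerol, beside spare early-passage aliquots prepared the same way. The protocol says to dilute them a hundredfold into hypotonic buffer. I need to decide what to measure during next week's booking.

Measuring only the late passage would save time, but I would be comparing stored nuclei with fresh ones. Returning them to hypotonic buffer may leave them at only three quarters of their former width and two thirds of their height. Apparent modulus tends to climb as nuclei get smaller, so storage alone might roughly double it. That is an extrapolation, but it is enough to threaten my conclusion.

I will therefore thaw the early-passage spares too, and run both groups with equal delay after thawing, indentation and frequency. The old dimensions stay out of the fits. For each nucleus I will average the long and short axes and halve that to get R, then obtain h from the contact positions on its top and the neighbouring glass. The contact radius, √(R(2R − h)), goes into a two-plate model with adhesion. I will plot modulus against R.

I have little basis for assuming rat nuclei shrink by the same amount. Splitting a new preparation and measuring at least 20 fresh and 20 thawed will tell me.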